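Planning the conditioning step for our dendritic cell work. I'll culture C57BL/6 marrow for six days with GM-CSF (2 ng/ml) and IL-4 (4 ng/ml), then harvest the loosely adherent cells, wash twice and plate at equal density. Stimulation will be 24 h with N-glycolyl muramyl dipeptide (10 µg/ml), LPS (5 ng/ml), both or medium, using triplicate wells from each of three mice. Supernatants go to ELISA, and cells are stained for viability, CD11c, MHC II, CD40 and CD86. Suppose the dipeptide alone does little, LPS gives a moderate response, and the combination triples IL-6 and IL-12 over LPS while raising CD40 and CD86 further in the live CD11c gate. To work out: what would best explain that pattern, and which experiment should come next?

Let's start with what each stimulus engages. Muramyl dipeptide is sensed by cytosolic NOD2, which signals through RIPK2, while LPS acts through TLR4. The pathways converge on NF-κB and MAP kinases, and NOD2 stimulation is often weak alone but strongly amplifies a submaximal TLR signal. If the dipeptide does little and the combination triples the LPS response, we have considerably more than additivity.

We should ask whether other cells could be responsible, since these cultures contain granulocytes and macrophage-like cells, and an ELISA pools everything in the well. For that to overturn our reading, bystanders would have to supply most of the extra cytokine and also account for the surface changes. Harvesting loosely adherent cells enriches for dendritic cells, every condition starts with the same mixture, and CD40 and CD86 rise within the live CD11c gate. Some CD11c-positive cells will be macrophage-like and may contribute, particularly to IL-6, but a response belonging entirely to contaminants is unlikely. We can use the MHC II stain already in the panel to confirm the shift in the MHC II-high population.

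Could the dipeptide simply be carrying endotoxin? To triple the response to 5 ng/ml LPS, it would need to carry an amount that clearly stimulated cells on its own. It does little alone, so we can set that aside.

Our best explanation is therefore synergy between NOD2 and TLR4, enhancing dendritic cell maturation and cytokine production. Next we should run the same four conditions on Nod2-deficient and matched wild-type cultures, ideally including an inactive dipeptide stereoisomer. We expect the knockout to keep its LPS response and lose the extra IL-6, IL-12, CD40 and CD86. If that holds, we can take the combination forward to a T cell priming assay.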